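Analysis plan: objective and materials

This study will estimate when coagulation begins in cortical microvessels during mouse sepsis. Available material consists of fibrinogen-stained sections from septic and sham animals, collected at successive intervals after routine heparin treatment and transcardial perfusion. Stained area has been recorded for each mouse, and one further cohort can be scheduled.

Existing sections will date stable deposition only, because flushing probably removes the earliest, loosely attached coagula. Onset will instead be estimated by live two-photon imaging of fluorescent fibrinogen in the new cohort, without heparin. We will score mobile and stationary aggregates separately and identify the earliest excess over imaged shams, with mice as replicates. If the first interval is positive, we will sample earlier. Since direct evidence for washout is lacking, imaged brains will subsequently be perfused and stained to check for missed coagula. Both dates will be reported.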